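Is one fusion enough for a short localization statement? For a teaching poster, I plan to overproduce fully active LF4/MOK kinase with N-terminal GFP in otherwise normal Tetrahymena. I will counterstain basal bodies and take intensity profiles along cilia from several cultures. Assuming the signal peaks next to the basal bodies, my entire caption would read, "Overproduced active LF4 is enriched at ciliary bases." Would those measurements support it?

Yes, they would. A second fusion becomes important when you want to interpret the accumulation of an overproduced mutant. The weakened form of this kinase, for instance, collects at ciliary tips with GFP but shows no tip enrichment with mCherry. For that sort of claim, you would retag mutant and wild type and compare them at similar expression.

Your caption concerns the fully active enzyme in otherwise normal cells. Its enrichment at the base occurs with both GFP and mCherry, so the feature you are describing is already known to survive a change of label. Making another strain would add little to your poster.

Take the profiles as planned. Use unsaturated images, subtract background, and align each trace on the basal body marker so that you can compare base with shaft. Check that the peak is consistent among cultures, and show a representative cell beside the plot. Keep the word "overproduced," because that is the condition you are observing, and use the caption as written.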